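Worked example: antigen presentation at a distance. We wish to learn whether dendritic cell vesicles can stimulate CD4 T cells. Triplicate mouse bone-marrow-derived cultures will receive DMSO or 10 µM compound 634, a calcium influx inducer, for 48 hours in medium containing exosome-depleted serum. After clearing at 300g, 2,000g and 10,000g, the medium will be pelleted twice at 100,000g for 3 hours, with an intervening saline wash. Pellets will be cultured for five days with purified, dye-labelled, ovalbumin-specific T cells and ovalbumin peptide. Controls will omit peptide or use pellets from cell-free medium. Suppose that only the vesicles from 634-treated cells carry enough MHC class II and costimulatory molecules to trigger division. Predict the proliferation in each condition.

A 100,000g pellet contains protein aggregates as well as vesicles, so we should ask whether these could drive division. The clearing spins remove cells and large debris, and the wash greatly dilutes soluble cytokines and free compound. What remains would have to supply peptide-loaded MHC class II together with costimulation, which membranes display effectively and stray aggregates are unlikely to mimic. Purified mouse T cells offer little antigen presentation of their own, and a nonspecific mitogen would reveal itself in the wells lacking peptide. Contaminants therefore give us no good reason to alter the prediction.

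Pellets from 634-treated cells plus peptide will cause proliferation, seen at day five as successive halvings of dye intensity. The added peptide loads onto vesicle MHC class II, while the costimulatory molecules supply the second signal. DMSO pellets plus peptide will leave the T cells essentially undivided, as will cell-free medium pellets. Without peptide, every preparation, including that from 634-treated cells, will give a single bright peak with only background division.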